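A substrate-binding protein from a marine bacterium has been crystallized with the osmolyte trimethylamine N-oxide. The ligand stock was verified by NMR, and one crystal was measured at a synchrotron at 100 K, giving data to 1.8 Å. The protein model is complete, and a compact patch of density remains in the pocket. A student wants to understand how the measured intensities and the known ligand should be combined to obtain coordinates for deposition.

The procedure follows from what diffraction records.

1. Each intensity is proportional to the square of a structure-factor amplitude, Fo. These amplitudes reflect electron density averaged over many unit cells and over the exposure. They therefore describe the crystal's contents during collection.

2. The protein model supplies calculated amplitudes, Fc, and approximate phases. A map with coefficients mFo − DFc, where m and D account for model error, shows what the model lacks. Calculate it with the pocket empty to reveal the ligand.

3. At 1.8 Å, the data alone cannot fix every bond length precisely. Refinement therefore minimizes a weighted data term plus a geometry term, the sum of ((value − target)/σ)² over the restraints, where σ is the allowed spread. The targets assume a particular connectivity, so tidy geometry cannot prove that connectivity.

4. Ask whether the assumption is reasonable. It can fail for quinoline N-oxides, whose oxygen may pass from nitrogen to a neighboring ring carbon, apparently in the beam. That route to a lactam requires the nitrogen to belong to an aromatic ring. Trimethylamine N-oxide has no ring at all, so the route is closed and no lactam alternative needs testing.

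5. Generate a single dictionary from the supplied compound, with tetrahedral geometry at nitrogen, and fit it into the difference density.

6. Oxygen and methyl groups scatter similarly enough that shape alone may leave the orientation unclear. Since the oxygen accepts hydrogen bonds, point it toward a suitable donor, typically about 2.6–3.0 Å away.

7. Refine the complex, add supported waters, and inspect residual density, contacts and B-factors as for any ligand. Judge the fit locally, because five non-hydrogen atoms contribute very little to R-free.

When these ordinary checks are satisfactory, deposit the ligand as trimethylamine N-oxide under its existing chemical definition.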